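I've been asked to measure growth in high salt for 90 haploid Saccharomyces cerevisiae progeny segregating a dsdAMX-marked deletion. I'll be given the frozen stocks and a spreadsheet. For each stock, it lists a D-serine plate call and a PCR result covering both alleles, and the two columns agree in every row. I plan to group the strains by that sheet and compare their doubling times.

Is there anything to settle before I group these? D-serine scoring of dsdAMX progeny can give wrong genotypes more often than antibiotic scoring, and that matters when the plate is the only evidence for which allele a strain carries. Here, every stock I will phenotype also has a matching molecular result for both alleles. The independent verification is already complete, and repeating it would add nothing I need. I'll use the genotypes as listed, run the salt growth curves, and compare the two groups as planned.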